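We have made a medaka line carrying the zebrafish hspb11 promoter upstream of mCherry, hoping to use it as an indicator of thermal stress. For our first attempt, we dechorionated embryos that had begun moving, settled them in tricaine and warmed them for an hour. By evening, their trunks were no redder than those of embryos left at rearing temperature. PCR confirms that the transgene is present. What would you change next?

Most people would turn up the temperature, but that leaves a likely obstacle in place. In zebrafish, mild heat seems to drive this reporter by provoking muscle activity, and tricaine during warming eliminates the response.

Repeat your pulse with the embryos free to wriggle, checking that they become more active, and sedate them only for pictures 4–5 hours later. Whether medaka behave likewise is unestablished, so compare warmed and unwarmed groups both with and without tricaine, using 20–30 embryos apiece. A warmed-to-unwarmed fluorescence ratio above one only without tricaine would support this explanation.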